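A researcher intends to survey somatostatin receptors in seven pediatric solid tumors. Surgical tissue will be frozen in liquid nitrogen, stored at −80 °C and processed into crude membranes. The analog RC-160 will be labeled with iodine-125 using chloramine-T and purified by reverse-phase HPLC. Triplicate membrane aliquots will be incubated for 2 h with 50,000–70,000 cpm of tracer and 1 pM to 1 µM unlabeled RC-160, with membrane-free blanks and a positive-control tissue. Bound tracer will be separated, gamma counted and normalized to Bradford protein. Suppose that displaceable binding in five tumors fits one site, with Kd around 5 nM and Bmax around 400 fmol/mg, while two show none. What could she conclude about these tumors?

Displacing labeled RC-160 with unlabeled RC-160 demonstrates saturable sites for that peptide, so the first question is whether these could be something other than somatostatin receptors. Adsorption to lipid and bulk protein is generally weak and effectively nonsaturable over this range, and the blanks account for binding to the apparatus. RC-160 can interact with other peptide receptors, notably neurokinin-1, but much more weakly. To explain the result, an unrelated site would need both nanomolar affinity and an abundance of hundreds of fmol/mg. A substantial weaker population would more likely produce a shallow or two-component curve. A single site near 5 nM is much more readily explained by the analog's established targets. Competition with somatostatin-14 and an unrelated peptide would confirm the assignment, but is unlikely to change it.

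A second concern is false negatives from oxidation of the tracer by chloramine-T or from receptor loss during handling. HPLC purification, the positive control and measurable binding in five tumors make general tracer failure implausible. Rapid freezing normally preserves these receptors, although an individual specimen with much necrosis or few tumor cells could fall below detection, which adjacent histology would help to assess.

She could reasonably conclude that five of the seven tumors contain high-affinity somatostatin receptors recognized by RC-160, behaving as one affinity class with a Kd near 5 nM and a capacity near 400 fmol/mg of membrane protein. One affinity class need not mean one subtype, since RC-160 favors subtypes 2 and 5, and membranes do not reveal which cells carry the sites. The other two specimens lack detectable RC-160 binding, although they could contain sparse receptors or poorly recognized subtypes such as subtype 1. The five positive tumors are reasonable candidates for further study of somatostatin analog imaging or treatment.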